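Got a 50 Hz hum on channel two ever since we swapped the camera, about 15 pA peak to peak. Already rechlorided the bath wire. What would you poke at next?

I'd go for the camera's power supply and cables first, since the new one has probably introduced a ground loop or an unshielded mains lead. With a model cell on channel two, unplug the camera supply at the wall, then its data cable, then any trigger lead, watching the hum after each. Switching it off isn't enough, because the ground paths stay connected.

If the hum goes with the power supply, move the brick outside the cage and route its lead away from the headstage cable. If it goes with the data or trigger cable, suspect a loop through the computer or digitiser. Put everything on one mains strip and insulate the camera from the microscope with a plastic adapter, or use an isolated link. Leave the protective earths connected.

If it persists with the camera fully disconnected, something probably got knocked during the swap. Check that the microscope, condenser and channel two manipulator each have one sound connection to your common ground, and reseat the headstage lead. A grounded piece of foil held between the headstage and each suspect quickly locates pickup, and swapping the headstage positions shows whether the problem follows the hardware.

Should the model cell be quiet all along, clean and dry the pipette holder, look for salt bridges around the chamber, and try stopping the perfusion.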